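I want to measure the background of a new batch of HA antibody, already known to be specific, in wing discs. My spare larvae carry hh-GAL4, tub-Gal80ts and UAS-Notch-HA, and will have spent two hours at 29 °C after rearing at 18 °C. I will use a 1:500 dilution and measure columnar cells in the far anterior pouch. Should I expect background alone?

Best answer: Treating a briefly induced sample as empty is risky, because some cells respond well ahead of the tissue as a whole, probably by escaping repression sooner. In these larvae, two hours can already put tagged Notch into scattered single cells, in endoplasmic reticulum puncta around the nucleus. Counting those would inflate a background estimate.

But removing Gal80 repression only permits expression where GAL4 is present. Your driver is posterior, and the cells you will measure are far anterior. Early responders may well be on the slide, but they cannot enter that measurement. Expect background alone, and measure your anterior region as planned.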